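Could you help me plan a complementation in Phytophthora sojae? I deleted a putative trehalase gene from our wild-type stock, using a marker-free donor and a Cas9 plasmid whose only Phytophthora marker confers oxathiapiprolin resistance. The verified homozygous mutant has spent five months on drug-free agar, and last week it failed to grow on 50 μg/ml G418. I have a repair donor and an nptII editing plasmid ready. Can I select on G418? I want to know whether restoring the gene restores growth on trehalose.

Yes, use ordinary G418 selection.

A second transformation needs extra care when the recipient received nptII in the first. That copy can fall silent on drug-free medium, and if the silencing is incomplete, many colonies survive without taking up new DNA. Such a recipient has to show complete loss of both resistance and transcript before G418 is used again.

Your first plasmid, however, conferred oxathiapiprolin resistance, and your donor had no marker. This mutant has never carried nptII, so it is sensitive for the same reason as wild type. Further subculture or an nptII RT-PCR would add nothing, and you can start now.

1. Check whether the repair donor contains the original guide sites, and introduce synonymous changes if it does. Cas9 and the first guide may still be present and could cut the restored gene.
2. Prepare protoplasts and transform them with the donor and your nptII editing plasmid.
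3. Regenerate them and select on 50 μg/ml G418. Include the usual no-plasmid sample, which should regenerate well without drug and give no colonies with it.
4. Pick resistant colonies and purify them through single zoospores.
5. Genotype both junctions and test for the remaining deletion allele, because only some resistant colonies will carry the intended replacement.
6. Measure the trehalase transcript against wild type at a stage when the gene is normally expressed. Correct insertion does not guarantee expression.
7. Compare expressing lines with the mutant and wild type on trehalose.

Use your first batch to estimate the fraction of colonies correctly edited and the fraction of those that express the gene. Divide the number of lines you want by the product of those fractions to find how many colonies to screen.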